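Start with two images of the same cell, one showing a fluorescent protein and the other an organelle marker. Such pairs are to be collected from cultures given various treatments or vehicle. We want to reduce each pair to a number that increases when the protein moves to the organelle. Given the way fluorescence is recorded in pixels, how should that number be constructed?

A pixel records light from one small location. Protein arriving on an organelle brightens pixels inside its mask, whereas protein arriving beside it brightens pixels outside. Overlap and masked intensity credit only the first event. The second even lowers a background-normalized value when the signal enters the background region.

Both arrangements occur. In cultured human cells, overlap detects overexpressed RalA at mitochondria after oligomycin plus antimycin A, while after CCCP the protein mainly forms puncta beside them. In other systems, adjacency is a possibility to look for. Since one protein does both, the essential step is to inspect images and two-channel line profiles under every treatment.

For offset peaks, we need a score that counts shared neighbourhoods.

1. Isolate the structures. Median-filter each channel against noise, top-hat-filter it against diffuse background, and threshold it to zeros and ones.
2. Average the masks. Shared pixels become 1, and pixels belonging to just one mask become 0.5.
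3. Define a neighbourhood with a sliding window, starting at 64 × 64 pixels. Let it contain P protein pixels, M organelle pixels and U pixels positive in either mask. Its mean nonzero value is (P + M)/(2U).
4. Require both channels. An organelle alone would give 0.5, so multiply by the smaller channel ratio: S = [(P + M)/(2U)] × min(P/M, M/P). Set S to zero when either channel is absent.
5. Average the nonzero values of S over the image.

By this formula, identical masks score 1, and equal areas lying side by side score 0.5 although their overlap is zero. The index thus credits nearness whatever its cause, whether specific recruitment or independent crowding into one region.

Compare each treatment with vehicle on the same metric, using random fields from independent experiments. Assign overlap to treatments with coincident peaks and this index to those with offset peaks, and report a rise in the index as relocalization near the organelle.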